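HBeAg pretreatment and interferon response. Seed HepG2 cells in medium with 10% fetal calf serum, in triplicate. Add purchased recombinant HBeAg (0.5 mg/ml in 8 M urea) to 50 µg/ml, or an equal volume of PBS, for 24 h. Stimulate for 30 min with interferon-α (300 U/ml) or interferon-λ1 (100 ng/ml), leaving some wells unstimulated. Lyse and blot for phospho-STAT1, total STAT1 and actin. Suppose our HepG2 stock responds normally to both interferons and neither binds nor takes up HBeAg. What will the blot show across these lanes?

If these cells neither bind nor take up HBeAg, my first expectation is equal STAT1 phosphorylation after either pretreatment. But suppose I ended up wrongly reporting inhibition, with clean unstimulated lanes, strong responses after PBS and even actin. What could those controls have missed? None of them tests what comes in the tube with the protein.

I could suspect endotoxin, but HepG2 cells respond weakly to it, so it is unlikely to shut down both interferon responses. The solvent is a much larger matter. Going from 0.5 mg/ml to 50 µg/ml is only a tenfold dilution, so the cells spend 24 hours in 0.8 M urea, while the PBS wells get none.

A few tens of millimolar would probably be tolerated, but this adds roughly 800 mOsm to a medium of about 300. Urea crosses membranes, so the initial shrinkage passes, but at this concentration it perturbs proteins throughout the cell, and the cyanate it slowly forms can carbamylate them. I would expect severe stress and substantial detachment or death. Loading equal protein from the remaining cells could even out actin and hide much of that damage.

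So I expect little or no phospho-STAT1 in the unstimulated lanes and clear induction in the PBS lanes, probably stronger with interferon-α than with interferon-λ1. In the HBeAg lanes, both responses will most likely be much weaker or absent, with total STAT1 and actin also falling if cells are lost and equal volumes are loaded. That would look like inhibition by HBeAg, but urea would be the cause. I would exchange the protein into a physiological buffer, confirm that it stays soluble, use that buffer as the control and check viability. A lane with 0.8 M urea alone should reproduce the suppression, while the exchanged HBeAg should leave both responses intact.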